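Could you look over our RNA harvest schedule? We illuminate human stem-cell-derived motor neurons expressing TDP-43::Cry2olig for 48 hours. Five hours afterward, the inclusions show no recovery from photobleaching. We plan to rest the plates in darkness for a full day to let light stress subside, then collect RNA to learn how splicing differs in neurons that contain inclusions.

Measure how long the inclusions last before choosing that rest period. In worm neurons, they can appear immobile at six hours yet dissolve near twelve, with signal eventually mainly nuclear. Brief bleaching recordings miss such slow loss, so you might be sequencing recovering cells. Results differ across labs, so check your cultures.

Count inclusions in separate plates after 0, 1, 6, 12, 16 and 24 dark hours. Subtract matched unilluminated counts and divide by the starting excess. Harvest while that fraction remains near one. Until then, harvest at lights-off and image sister wells.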